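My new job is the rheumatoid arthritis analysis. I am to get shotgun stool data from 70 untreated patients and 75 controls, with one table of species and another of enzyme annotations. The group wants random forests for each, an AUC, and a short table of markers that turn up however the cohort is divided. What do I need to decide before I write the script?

The main decision is how to rank. I'm drawn to SHAP, but with this sort of gut data, cutting at the knee and demanding agreement across all splits leaves less with SHAP than with Gini importance. My enzyme list could be blank after one round, and the AUC would give me no hint.

So I'll make ten 80/20 splits and average Gini over 20 forests in each. I'll keep what sits above the knee and refit, for five rounds at most. From the round with the highest median AUC, I'll list features found ten times, at least eight times and at least once. I want the unpruned AUC too, since trimming species can cost accuracy.

Not every lab gets the same result, so I should test it here. I'll pull SHAP from the same first-round forests and compare unanimous counts at the knees and at equal lengths. I'll also make sure Gini's extras aren't just the columns with the most distinct values. If that holds up, both marker tables get built with Gini.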